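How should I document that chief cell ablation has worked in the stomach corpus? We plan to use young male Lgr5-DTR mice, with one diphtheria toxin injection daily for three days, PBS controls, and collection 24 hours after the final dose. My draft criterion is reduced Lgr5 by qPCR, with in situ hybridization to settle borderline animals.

A quick verdict from those assays could label successful ablations as failures. Lgr5 is expressed by the gland and isthmus cells left behind, so qPCR may show no reduction and sections may stay positive after chief cells are lost. Both assays read the same transcript, so one cannot rescue the other.

Base your criterion on gastric intrinsic factor (GIF) staining. Fix matching longitudinal strips of greater curvature overnight in 4% paraformaldehyde, keeping unfixed corpus for RNA. Embed in paraffin, retrieve antigen, and incubate with GIF antibody overnight, trying 1:400 first. With group identities hidden, count positive cells in glands cut along their length. Report each mouse's depletion as 1 − (GIF+ cells per gland ÷ control mean), and verify their absence by H&E.

Not all laboratories get the same Lgr5 result, so compare your qPCR with both stains in at least three mice per arm. Should chief cells persist, revisit genotype, toxin, dose and timing. Should cells and transcript fall together, cite qPCR in support. Should only the cells disappear, record a successful ablation.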